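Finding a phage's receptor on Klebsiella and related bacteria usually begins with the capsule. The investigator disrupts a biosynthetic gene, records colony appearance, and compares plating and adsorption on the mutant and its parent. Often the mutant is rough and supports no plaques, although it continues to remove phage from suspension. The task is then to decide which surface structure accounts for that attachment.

Loss of visible capsule does not establish loss of all capsular polymer. Some rough mutants, even those lacking the initiating transferase WcaJ, retain high-molecular-weight polysaccharide and adsorb most added phage within an hour. Others of identical appearance adsorb very little. Apparent capsule-free binding can thus differ by roughly an order of magnitude with the mutant chosen. A sound assignment pairs a polysaccharide gel with time courses on several strains.

Begin with the parent and at least two distinct capsule mutants. A spontaneous rough, resistant isolate is a helpful extra. Extract equal cell numbers, about 10⁹ CFU, in hot phenol and water. Eliminate protein and nucleic acid, precipitate with ethanol, ultracentrifuge to remove lipopolysaccharide (LPS), and dialyse. Separate the product by 12% SDS-PAGE and stain with alcian blue, examining LPS separately with silver. Judge the distribution of sizes, since extra LPS can keep total polysaccharide constant as capsule declines.

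Next, follow adsorption at equal cell densities, sampling at 10 minutes and continuing to 60. End assays on productive hosts before new phage is released. At each time, calculate:

Percent adsorbed = 100 × (1 − free titre / time-matched cell-free titre).

Score spots and single plaques independently. Haze may be enzymatic, and an absence of plaques does not prove failed attachment.

When adsorption grows only in mutants with large polymer, that polymer is the leading explanation. When a mutant retains LPS and candidate proteins yet hardly binds, those structures probably do not suffice. When adsorption persists without detectable polymer, another receptor merits testing in double mutants. If no gel is available, report the adsorption and acknowledge that capsular remnants remain possible.

The supporting evidence is narrow and correlational, and experience differs among laboratories, so verify the pattern for each phage and host. Complement the deletions and measure expression of adjacent genes, which a deletion can lower. Because alcian blue is not specific for capsule, identify stained material with capsule antiserum or a specific depolymerase.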